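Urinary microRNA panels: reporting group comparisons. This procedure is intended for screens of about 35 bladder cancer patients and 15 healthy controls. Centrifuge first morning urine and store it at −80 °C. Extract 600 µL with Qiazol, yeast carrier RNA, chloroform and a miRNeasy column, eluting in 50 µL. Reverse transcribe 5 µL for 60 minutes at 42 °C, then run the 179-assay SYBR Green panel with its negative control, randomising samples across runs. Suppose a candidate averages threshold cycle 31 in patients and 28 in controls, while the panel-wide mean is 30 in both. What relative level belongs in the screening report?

I'll start by expressing the candidate against the panel mean. In patients, ΔCt is 31 minus 30, or +1, and in controls it is 28 minus 30, or −2. That gives a ΔΔCt of +3.

Could patient urine simply yield less RNA, or inhibit reverse transcription? Blood, protein and urine concentration can certainly differ between these groups. But a general loss big enough to explain three cycles would be eightfold, and it would delay the other assays too. The panel mean is 30 in both groups, and subtracting each sample's mean removes shared differences in input and efficiency anyway. I would need a large loss peculiar to this one microRNA, and with carrier RNA, identical processing and randomised runs, I see no reason to expect one.

I also wonder about the detection limit, since SYBR assays become less dependable at late cycles. A Ct of 31 is normally measurable, provided the melt curve is clean and the negative control is well separated. With the panel mean calculated from the same reliably detected assays in every sample, I would not expect background to account for this gap.

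Assuming roughly a doubling per cycle, I would report a patient level of 2^−3, or 0.125 times the control level, normalised to the panel-wide mean. That is about eightfold lower, or a log2 fold change of −3. I would list it as a screening candidate with reduced relative abundance in patient urine.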